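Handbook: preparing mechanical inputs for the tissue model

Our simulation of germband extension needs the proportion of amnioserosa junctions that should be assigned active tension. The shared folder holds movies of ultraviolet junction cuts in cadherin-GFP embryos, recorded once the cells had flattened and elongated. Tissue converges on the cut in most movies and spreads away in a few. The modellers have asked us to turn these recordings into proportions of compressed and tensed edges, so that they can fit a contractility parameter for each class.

Do not create a tensed class from these movies yet. Amnioserosa nuclei often extend under junctions, and striking one is associated with outward movement. Counting such cuts as tension would understate compression and could give the model a class of edges that does not exist.

1. Log the existing outward cases as unexplained and possibly artefactual, because cadherin cannot show nuclear damage.
2. Repeat with histone-RFP added. Measure the damage zone in pilot cuts to set a clearance.
3. Immediately before each shot, take a stack through the nuclei and choose a site clear of them all. Cells overlap, so neighbours' nuclei count too.
4. Make a separate series deliberately over nuclei. The association comes from one tissue, with no established mechanism or frequency, so it needs checking here.
5. Reimage the nuclei and score hits blind to movement, which keeps expectations out of the scoring. Tabulate hits against direction and report them separately.
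6. Run particle image velocimetry on 3 µm projections from one second before and five seconds after firing. Start with 3 µm interrogation and 6 µm search windows, and drop the smallest tenth of vectors as noise.
7. Calculate cos θ = v·(c−p)/(|v||c−p|) for vector v at position p and cut position c. Positive values point inward. Report speeds and the inward fraction per embryo.
8. Confirm that uncut tissue barely moves and a known tensed tissue recoils outward over that interval, to expose drift or a faulty assay.
9. Compare straight, curved and tricellular junctions and look for bulging in live cross sections. Compression needs this support because cut cells can lose their microtubules, and early inward movement does not exclude leakage or wound contraction.

Offer the modellers a tensed class only if outward movement persists with nuclei spared, and tell them that each cut reports on more than one edge.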